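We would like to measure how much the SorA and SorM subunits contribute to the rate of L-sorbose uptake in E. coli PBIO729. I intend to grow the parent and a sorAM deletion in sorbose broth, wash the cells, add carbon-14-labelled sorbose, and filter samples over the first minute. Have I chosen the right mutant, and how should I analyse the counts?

Your question concerns the transporter subunits themselves, which makes sorAM the right target. That deletion misleads when it is meant to stop sorbose use, since the mutant still grows on 1% sorbose, and blocking growth calls for deleting sorE. For you, any remaining uptake is part of the answer.

Subtract filter blanks and time-zero binding, fit the initial linear slopes, and normalize to cell protein. Calculate one minus the ratio of mutant rate to parent rate to obtain the fraction of uptake lost. Include a complemented strain and go ahead with sorAM.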